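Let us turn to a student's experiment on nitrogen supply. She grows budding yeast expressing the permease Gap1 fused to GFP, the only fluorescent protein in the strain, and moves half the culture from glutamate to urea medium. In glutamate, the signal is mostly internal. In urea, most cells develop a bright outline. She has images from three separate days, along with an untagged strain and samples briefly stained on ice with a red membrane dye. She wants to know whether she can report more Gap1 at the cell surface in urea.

The detail to notice is that her tag is GFP. A yeast microscopist checks this because many fusions to the blue protein mTagBFP2 show spurious plasma membrane signal, which can be present in one experiment and gone in the next. Such a ring passes both an untagged control and a membrane colocalization test, so it must be reproduced with another fluorescent protein across independent experiments. The evidence for that problem is qualitative, and its cause is unknown. But her strain contains no mTagBFP2, so she has no reason to rebuild it on that account. She can do the ordinary analysis.

First, she confirms that the two conditions were imaged with the same settings and that no outlines are saturated. Otherwise, differences in brightness would be hard to interpret.

Second, she examines the untagged cells in both media. If they have no outline, autofluorescence does not explain her signal.

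Third, she compares the green outline with the membrane dye in a section through the middle of each cell. This tells her whether the signal lies at the cell boundary.

Fourth, she fixes a definition of a ring, hides the sample names, and scores the cells. For each condition, she divides the number with rings by the number examined.

Fifth, she compares those fractions within each day. Her replicates are the three independent experiments, however many cells she has counted.

If the controls are clean and the fraction rises in urea each time, she reports that Gap1-GFP accumulates at the cell surface after the shift. Notice that she names the fusion in that sentence. Any tag can affect a protein, and she should say what she actually imaged. With that normal care, the straightforward reading of her pictures is the right one.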